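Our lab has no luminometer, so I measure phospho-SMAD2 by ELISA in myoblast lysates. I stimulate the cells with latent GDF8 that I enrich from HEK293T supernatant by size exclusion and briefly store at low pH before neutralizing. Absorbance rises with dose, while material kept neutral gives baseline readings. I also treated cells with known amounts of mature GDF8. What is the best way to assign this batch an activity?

Base the value on what disappears with 100 nM GASP1, a selective GDF8/GDF11 blocker. Low pH may activate host proteins that also induce SMAD2 phosphorylation, which your existing controls would miss. Stimulate cells below saturation, translate absorbances into GDF8 equivalents, and calculate (unblocked − blocked) × dilution. Background in this format is uncertain, so process empty-vector supernatant identically, including acid, and check that it resembles the blocked sample. Then confirm that neutral material produces GASP1-sensitive phosphorylation in cells transfected with TLL2, a protease that naturally activates GDF8.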